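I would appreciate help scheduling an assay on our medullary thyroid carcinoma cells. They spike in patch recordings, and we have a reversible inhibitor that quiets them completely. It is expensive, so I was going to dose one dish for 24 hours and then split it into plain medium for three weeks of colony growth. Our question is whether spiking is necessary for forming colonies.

Save drug by using smaller wells, and maintain inhibition until the day you stain. Quieted cells can raise their excitability, so splitting them into plain medium may deliver a burst of activity and reverse your answer.

Plate three groups: vehicle, inhibitor throughout, and your 24-hour exposure. Judge necessity from the first two, after verifying that the block holds. Extra colonies in the third may reflect stimulation. That is uncertain for your drug and tumour type, so track phospho-CREB from baseline through treatment and at several points after withdrawal.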